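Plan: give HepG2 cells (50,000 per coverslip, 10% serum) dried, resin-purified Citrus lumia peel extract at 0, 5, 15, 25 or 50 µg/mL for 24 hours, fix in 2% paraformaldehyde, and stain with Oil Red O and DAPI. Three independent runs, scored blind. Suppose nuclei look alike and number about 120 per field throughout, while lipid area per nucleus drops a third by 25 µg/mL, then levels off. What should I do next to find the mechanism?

The obvious reading is that the extract lowers stored neutral lipid, with its full effect reached by 25 µg/mL.

Toxicity could mimic this if lipid-rich cells detached or dying cells shrank. That should leave fewer or condensed nuclei and worsen at 50 µg/mL. Here, counts and nuclear appearance are steady and the response levels off, so cell injury is an unlikely explanation.

Next, use 25 µg/mL against matched vehicle to separate reduced lipid supply from faster disposal. Measure synthesis by labelled acetate incorporation, uptake with a fluorescent fatty acid, oxidation as etomoxir-sensitive oxygen consumption, and export as secreted ApoB. Take cellular triglyceride as the quantitative endpoint. Alongside, blot for phosphorylated AMPK and ACC at roughly 1 to 6 hours, and measure SREBF1, FASN, SCD and CPT1A transcripts at 6 and 24 hours. Then block whichever pathway responds, for example by AMPK knockdown, and see whether the lipid drop disappears.

The lipid-lowering reading holds, and these mechanism experiments can go ahead.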